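A few basic amino acids can both send a protein into the nucleus and help it associate with a partner. Delete them, add an import signal elsewhere, and association may return, possibly because the newcomer also substitutes in binding. The original motif then seems to serve import alone.

Deleting a bacterial restriction system, which destroys foreign DNA, can likewise release a silenced nuclease that attacks the DNA instead. The deleted system appears to have contributed little. Both experiments leave room for an unnoticed replacement.

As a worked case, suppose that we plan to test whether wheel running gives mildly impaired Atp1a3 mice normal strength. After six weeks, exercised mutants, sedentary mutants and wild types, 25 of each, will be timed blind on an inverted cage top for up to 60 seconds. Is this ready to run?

Here too, a replacement could preserve the readout and obscure the loss. Grip is the compromised component, and a change of posture is the replacement. Still-weak runners might appear normal, while any real benefit would be hidden if sedentary mutants lasted equally long.

The plan needs revising, because impaired mice can attain wild-type times, probably by remaining stationary, hooking their hind paws and looping their tails around bars. Statistical power cannot repair this. No finer mutation will remove a behaviour, so change the task. Score holding posture on video, and add three 60-second trials on a 3 mm rod above padding. Judge improvement by falls, hindquarter lifting and travel, accepting arrival at a post as success.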